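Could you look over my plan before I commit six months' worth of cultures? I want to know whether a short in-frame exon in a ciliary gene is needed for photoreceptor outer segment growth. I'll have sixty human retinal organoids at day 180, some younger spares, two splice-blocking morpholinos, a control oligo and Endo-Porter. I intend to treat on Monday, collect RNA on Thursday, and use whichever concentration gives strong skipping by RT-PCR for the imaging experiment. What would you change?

Above all, move the deciding harvest to week 4. In retinal organoids of this age, morpholino skipping can keep growing for a month. Your Thursday gel could make a useful oligo look poor, and chasing a strong band would push you toward concentrations that damage the tissue.

First, use the spares for a short screen of both candidates against the control at 25 to 250 µM. This is a workable way to choose, though it may not be the best. If one works and the other looks like the control, take the working one straight away.

Second, come down to 10 µM morpholino with 6 µM Endo-Porter for the valuable organoids. Toxicity increases from 25 µM upward, so the screening concentration should not carry over.

Third, dose once a week for four weeks, starting around day 180. Give an age-matched group the control oligo with identical delivery and feeding. Don't substitute one dose and a washout. Skipping does climb after a single dose, but whether that reflects delayed action inside cells or continued uptake from the medium is unsettled.

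Fourth, keep some organoids untreated and compare lactate dehydrogenase release across the groups throughout. The safety of repeated doses at this age has not been established, and injury could pass for an outer segment phenotype.

Fifth, collect replicates for RT-PCR and imaging together at week 4. For planning, think of about half the transcripts skipping with weekly treatment and nearer a third with one dose. Those expectations come from one prescreened oligo against PROM1 exon 4 in a single line, where outer segment shortening also takes the full month to become clear. Your exon may behave differently, and a week 1 RNA sample will let you see its trend.

If week 4 skipping is no better than control, revisit the design or delivery. Otherwise, go ahead and compare the outer segments.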